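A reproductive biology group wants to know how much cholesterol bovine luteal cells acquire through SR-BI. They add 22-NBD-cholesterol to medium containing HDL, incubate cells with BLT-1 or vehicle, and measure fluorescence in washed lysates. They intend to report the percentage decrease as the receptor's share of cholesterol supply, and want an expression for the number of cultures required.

A lysate pools every route of entry. Write vehicle signal as R + P, where R arrives through SR-BI and P arrives otherwise. Blocking a fraction b of receptor activity gives a fractional decrease of

d = bR/(R + P).

For 80% power at 5% significance, each group needs roughly n = 16(s/d)² cultures, where s is the standard deviation relative to the vehicle mean.

Both R and P depend on the probe. NBD-cholesterol barely associates with lipoproteins, so P may dominate. Then d approaches zero and no practical n suffices. Similarly, in micelle-fed Caco-2 cells, BLT-1 gives d near zero for NBD but above 0.6 for 21-methylpyrenyl-cholesterol.

Therefore, load HDL with the pyrene probe or radiolabelled cholesterol. Compare serum, recombinant albumin and carrier-free delivery, suspecting nonspecific entry if albumin mimics serum. Pilot BLT-1 with the new tracer and NBD, taking d and s from the responsive one.

NBD need not measure P alone, since macrophage SR-BI deletion in mice and high-dose ezetimibe in Caco-2 can reduce its uptake. With laboratories divided, verify its behaviour in luteal cells using ezetimibe and receptor knockdown.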